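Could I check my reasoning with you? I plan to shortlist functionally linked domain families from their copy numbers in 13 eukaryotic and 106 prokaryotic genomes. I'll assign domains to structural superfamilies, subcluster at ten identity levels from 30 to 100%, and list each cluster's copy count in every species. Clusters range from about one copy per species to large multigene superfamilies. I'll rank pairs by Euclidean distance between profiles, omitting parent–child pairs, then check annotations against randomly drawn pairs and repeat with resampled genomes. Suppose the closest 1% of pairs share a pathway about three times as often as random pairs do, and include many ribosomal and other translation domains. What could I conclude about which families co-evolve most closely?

The main thing to examine is what makes a Euclidean distance small. On raw counts, it depends heavily on family size and variance. Two unrelated clusters with about one copy everywhere will be almost zero apart, whereas two large families that expand in perfect proportion, say 50 and 100 copies in one genome and 100 and 200 in another, will be far apart. Given your range of sizes, this effect should dominate the ranking.

Your closest 1% will therefore be mostly low-copy, nearly invariant or sparse clusters. Ribosomal and translation domains are typically universal and single-copy in prokaryotes, and they share pathway annotations, so they could generate the threefold enrichment without any coordinated gains or losses. Unmatched random pairs don't control for that, and resampling genomes will reproduce it.

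You could conclude that similar, low-copy profiles are enriched for shared function, but not that these families co-evolve most closely. Set aside nearly invariant profiles, then rerank by correlation of copy-number changes along the species tree, adjusting for genome size so that the eukaryote–prokaryote split doesn't take over. Compare against random pairs matched for mean count, variance and prevalence, with and without translation domains. Pairs that survive would make a defensible shortlist.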